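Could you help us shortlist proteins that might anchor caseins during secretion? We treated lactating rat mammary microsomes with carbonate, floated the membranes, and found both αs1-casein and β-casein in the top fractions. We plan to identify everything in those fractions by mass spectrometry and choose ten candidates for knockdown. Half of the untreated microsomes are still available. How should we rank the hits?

Most people would rank by abundance, but carbonate leaves luminal protein floating with these membranes, even with saponin, DTT and 1 M KCl. You could spend your knockdowns on leftover cargo.

First extract the spare microsomes with 0.1% saponin in micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20) for 30 minutes at 4°C. Pellet, wash and refloat them. The advantage is only qualitatively established, so verify that β-casein and soluble protein disulfide isomerase disappear while calnexin and some αs1-casein remain. Then rank what floats.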